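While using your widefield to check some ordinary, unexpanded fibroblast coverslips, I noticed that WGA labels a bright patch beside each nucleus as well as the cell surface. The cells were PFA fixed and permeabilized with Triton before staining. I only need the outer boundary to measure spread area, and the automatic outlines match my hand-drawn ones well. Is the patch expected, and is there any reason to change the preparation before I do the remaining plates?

Yes, the patch is expected, and I wouldn't change the preparation. It is almost certainly the Golgi. WGA binds sialic acid and N-acetylglucosamine, which are abundant on glycoproteins passing through it, and Triton gives the lectin access to the inside of the cell.

Spread area depends only on the outer boundary, and the agreement with your hand-drawn outlines shows the patch isn't interfering. Keeping the protocol the same also keeps the remaining plates comparable with those you've done.

As you work through them, a few things are worth doing:

- Set the exposure for the thin cell edges, even if the Golgi saturates, since you aren't measuring its intensity.
- Spot check a few outlines in each condition, especially on the flattest, dimmest cells, where a bright patch can pull an automatic threshold too high. If that happens, cap the brightest values or log transform the image before thresholding, and apply that to the whole set.
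- Exclude cells cut off by the image border, and treat touching cells consistently.

If a future experiment needs only surface labeling, apply WGA at about 5 µg/mL for 10 minutes after fixation, and wash it off before adding Triton.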